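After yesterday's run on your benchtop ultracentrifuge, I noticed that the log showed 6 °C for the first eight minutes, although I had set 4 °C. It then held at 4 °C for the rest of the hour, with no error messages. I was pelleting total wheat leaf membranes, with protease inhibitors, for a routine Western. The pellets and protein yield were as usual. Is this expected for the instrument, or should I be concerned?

That's normal, and there's no reason for concern about either the instrument or your samples. A reading a couple of degrees above the set point early in a run usually means that the rotor was slightly warm, or picked up some heat during loading. The reading also takes a few minutes to settle as the vacuum develops. Reaching 4 °C and holding it for the rest of the hour without errors shows that the cooling is doing its job.

Eight minutes at 6 °C won't make a meaningful difference to wheat membranes prepared with protease inhibitors for a Western. They stayed cold throughout, and your usual pellets and yield fit with that. Go ahead with the blot as planned, with no need to repeat the preparation or arrange a service visit.

If you'd like future runs to start closer to 4 °C, keep the rotor in the fridge or cold room overnight, precool the chamber under vacuum, and load chilled tubes promptly. Wipe any condensation from the rotor and chamber first, because moisture slows the vacuum. It would only be worth contacting us if the instrument began staying several degrees above its set point throughout a run with a prechilled rotor, or gave temperature or vacuum errors.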